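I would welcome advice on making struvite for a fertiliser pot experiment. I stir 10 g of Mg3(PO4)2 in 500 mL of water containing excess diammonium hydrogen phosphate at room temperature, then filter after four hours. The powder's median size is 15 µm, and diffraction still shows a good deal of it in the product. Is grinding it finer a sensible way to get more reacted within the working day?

Yes, grind it. Fine powder becomes a liability in glycerol-based pastes that must absorb their water after placement, where it can steer the product toward dittmarite. Your particles are stirred freely in half a litre of water, so each has ample access, and extra surface should speed dissolution.

Mill one portion to around 8 µm and another to around 4 µm, confirming both by laser diffraction. Run them beside your existing powder with identical salt concentration, temperature and stirring. Break up any clumps and follow the pH, because more acidic conditions favour newberyite.

Withdraw samples after one, two and four hours. Filter them promptly, rinse briefly and dry at room temperature, as heating can decompose struvite. Quantify the phases by Rietveld refinement, then turn weight fractions into moles. The fraction of magnesium reacted is the moles of product divided by the sum of that amount and three times the moles of leftover Mg3(PO4)2.

Use the shortest milling time that delivers the struvite content you need. If the finest batch still falls short, extend the stirring.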